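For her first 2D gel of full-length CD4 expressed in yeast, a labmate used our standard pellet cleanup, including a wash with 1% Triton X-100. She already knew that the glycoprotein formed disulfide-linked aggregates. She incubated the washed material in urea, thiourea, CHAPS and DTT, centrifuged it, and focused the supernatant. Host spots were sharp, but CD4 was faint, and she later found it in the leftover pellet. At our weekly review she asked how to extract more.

Most people would extract for longer, but the step to change comes earlier. Triton can drive membrane-anchored aggregates into bigger clumps that resist even reducing urea/thiourea buffer. She should prepare new membranes without detergent, skip the wash, and dissolve them straight in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, mixing for an hour at room temperature. This may not hold for every protein, so she should blot equal shares of the resulting supernatant and pellet. Her old pellet can still go on reducing SDS-PAGE.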